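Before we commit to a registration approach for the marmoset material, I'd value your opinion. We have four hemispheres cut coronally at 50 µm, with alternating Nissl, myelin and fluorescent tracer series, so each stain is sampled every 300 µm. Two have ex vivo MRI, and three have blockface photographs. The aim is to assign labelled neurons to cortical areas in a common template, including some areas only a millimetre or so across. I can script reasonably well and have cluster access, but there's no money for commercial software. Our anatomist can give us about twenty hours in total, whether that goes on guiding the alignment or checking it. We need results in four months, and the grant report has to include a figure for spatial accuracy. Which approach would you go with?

I'd reconstruct each Nissl series in 3D with ANTs and register it to the Nencki-Monash marmoset template, which is Nissl-based and carries cortical area labels. Both are free, and this follows the approach behind the Marmoset Brain Connectivity Atlas.

Stack sections against blockface photographs where available, since aligning only neighbours straightens real curvature. Use MRI to correct overall shape, and the template as the guide for any hemisphere with neither. Run affine then conservative SyN registration at about 50 µm in plane. Align tracer and myelin sections to their nearest Nissl, and carry cell coordinates through the transforms. Test that early, because ANTs maps points in the opposite direction to images.

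Spend about three anatomist hours reviewing the pilot, seven marking borders to guide alignment, eight drawing separate test borders blind, and two repeating some to measure consistency. Report median and 90th percentile border error per hemisphere alongside that repeatability. Label it as combined anatomist and registration error, since repeats cannot reveal a consistently misplaced border. If you need a rough measure of the anatomist's own error, move two test hours to blind marking of template slices with known tilts and warps. Expect a combined error of a few hundred micrometres, enough to matter for millimetre-wide areas, so jitter cells by the measured error and flag unstable assignments.

Start with the best documented hemisphere and reserve month four for validation. If it isn't working by week six, switch to sectionwise registration to matching template planes in BigWarp. If only a few small areas really matter, have the anatomist outline those directly from Nissl and myelin.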